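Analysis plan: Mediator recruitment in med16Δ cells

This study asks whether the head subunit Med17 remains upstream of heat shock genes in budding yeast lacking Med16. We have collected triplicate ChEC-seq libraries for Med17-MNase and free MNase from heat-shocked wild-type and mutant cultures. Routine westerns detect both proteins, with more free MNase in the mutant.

We will normalize within each library, calculating E = log2(U/T) and then mutant minus wild type. U is counts per million in the 500 bp upstream of a gene's start site, and T covers the 500 bp centered on its accessible, unbound transcription end site. Both windows share one enzyme dose and digestion. Dividing by free MNase could mimic binding loss even after depth scaling, because the deletion changes that control. Free MNase will instead receive its own E as a negative control, and we will not attribute a fusion shift to binding if the control shifts equally.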